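Seeing a protective pigment linger in streptomycin-treated leaves, a hasty reader would rule out any effect on the enzyme that removes it. The drug stops chloroplast protein synthesis, and that enzyme is made elsewhere. Yet removal does slow, apparently indirectly, perhaps in response to stalled repair. A drug's label is no inventory of what it changes.

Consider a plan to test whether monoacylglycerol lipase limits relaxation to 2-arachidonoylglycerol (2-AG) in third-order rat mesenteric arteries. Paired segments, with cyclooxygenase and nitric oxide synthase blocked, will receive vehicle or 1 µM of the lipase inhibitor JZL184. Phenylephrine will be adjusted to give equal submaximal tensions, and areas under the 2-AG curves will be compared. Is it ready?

This plan also trusts a drug to spare a nearby process that shapes the result. Where that trust fails, the side effect is read as biology of the target. In the leaf the bystander is pigment removal, and here it is the artery's hold on its contraction. Above 300 nM, JZL184 is reported to loosen that hold, though with little supporting evidence and no known mechanism. The lipase could look more influential than it is, and matching tensions with phenylephrine may merely hide the problem.

Here, besides measuring the bystander, we can lower the dose. The inhibitor's own relaxing action dictates the maximum, so replace 1 µM with 300 nM for 40 minutes, which still enhances the 2-AG response. Confirm with 30 nM MAFP, another lipase inhibitor subject to the same restriction. Before either experiment, watch contracted segments given only inhibitor or vehicle for the time a curve requires, and cut any concentration that reduces tension.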